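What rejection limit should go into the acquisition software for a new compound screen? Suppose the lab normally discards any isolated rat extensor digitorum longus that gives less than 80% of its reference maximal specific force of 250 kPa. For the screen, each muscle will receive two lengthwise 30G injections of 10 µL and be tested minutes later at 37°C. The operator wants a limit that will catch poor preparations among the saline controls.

Multiply the reference by 0.7 before setting the limit. This needle procedure costs about 30% of maximal specific force even without fluid, so properly prepared saline controls should give around 175 kPa. The old 200 kPa cutoff would reject most of them.

Include time-matched untreated and needle-only muscles to distinguish dissection quality from injection cost. Assess compounds against identically injected saline, without discarding treated muscles merely for weakness. For tetani at 100–200 Hz, keep 200 kPa for untreated muscles, and enter 0.8 × 175 = 140 kPa for saline and needle-only controls.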